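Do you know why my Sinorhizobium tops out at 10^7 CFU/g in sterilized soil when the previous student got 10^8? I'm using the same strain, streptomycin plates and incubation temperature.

My best bet is that the soil differs, either in moisture or in how it was sterilized. The plateau in sterile soil mostly reflects available water and carbon. Aim for about 50 to 60% of water holding capacity, keep caps loose enough for air, and replace lost water by weight.

A different batch may also have less carbon or a lower pH, and Sinorhizobium does poorly below about pH 6. Harsh autoclaving can leave inhibitory compounds too, which a week or two of rest often reduces.

Even heavy irradiation can leave survivors, which may regrow and compete without showing on streptomycin. To check, incubate moist, uninoculated soil alongside, plate it without antibiotic and keep the plates a week. If anything grows, autoclave the soil and retest.

The other candidate is recovery, since cells stick to soil and settle with it. Plate a sample an hour after adding a known number. If you recover only around a tenth, shake for 20 to 30 minutes in buffer with glass beads and sample before it settles. Plate with and without streptomycin as well, because stressed cells can count low on antibiotics.

First check the student's notebook for inoculum size, sampling day and calculation, as omitting the initial soil suspension from the dilution factor gives exactly a tenfold gap. Then compare your soil at two moisture levels, alongside their batch if any remains. If recovery is good, uninoculated controls stay blank and only their soil reaches 10^8, yours simply supports fewer cells, and 10^7 is a valid baseline.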